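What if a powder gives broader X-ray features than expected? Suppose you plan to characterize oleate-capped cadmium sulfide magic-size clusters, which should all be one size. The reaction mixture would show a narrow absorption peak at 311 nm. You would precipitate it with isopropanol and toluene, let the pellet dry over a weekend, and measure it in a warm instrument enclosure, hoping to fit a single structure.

Check the powder's identity before adjusting the fit. This purification sometimes makes ordinary quantum dots from these clusters, and warmth alone switches them to a structure absorbing at 322 nm. The original spectrum cannot reveal either change. Experience differs between labs, so compare it with your own spectra after drying, storage and X-ray exposure, each taken immediately on redispersing.

Growth at 322 nm means switching, so try cooler, shorter handling without moisture or residual alcohol. Absorption beyond both peaks suggests dots, so try quick vacuum drying or make the clusters with phenylacetic acid instead of oleic acid. Check again either way.

A reader asks, "Can I count on those fixes, and what if I still get dots?"

Faster drying is only worth a try, because slow drying is just one suspected cause. Phenylacetic acid does give both structures as powders without notable dots, but it hasn't been shown to outperform oleate under identical purification. If dots persist, try an aprotic precipitating solvent and retest. Reject any batch that still fails, and fit only one whose spectrum holds throughout.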